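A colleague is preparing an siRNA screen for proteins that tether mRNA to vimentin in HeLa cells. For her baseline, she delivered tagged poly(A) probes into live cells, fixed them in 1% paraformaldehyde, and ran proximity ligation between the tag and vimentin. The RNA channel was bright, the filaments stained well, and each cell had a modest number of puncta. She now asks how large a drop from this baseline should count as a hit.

Most people would set a cutoff from the scatter among control wells and start screening. That is premature, because her fixation may have depressed the baseline, leaving less room to distinguish a partial loss from background. Paraformaldehyde can reduce vimentin ligation signal while staining looks normal, and switching to cytoskeletal buffer does not restore it.

Since her probes bind before fixation, she should try the preparation that suits vimentin: 15 minutes of recovery in medium, 10 minutes in cold methanol, 2 minutes in cold acetone, and three PBS rinses. She can expect more signal with similar probe volume, although the evidence is too limited to say how much in HeLa cells.

She should run this beside her current protocol, scoring puncta per probe volume in about 30 whole cells each, and then repeat it. Both arms need untagged probes and an acrylamide control (6 mM, 4 hours), which should be nearly blank. She should adopt the arm with the greatest specific signal and preserved RNA and filaments, and derive her cutoff from fresh controls prepared that way.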